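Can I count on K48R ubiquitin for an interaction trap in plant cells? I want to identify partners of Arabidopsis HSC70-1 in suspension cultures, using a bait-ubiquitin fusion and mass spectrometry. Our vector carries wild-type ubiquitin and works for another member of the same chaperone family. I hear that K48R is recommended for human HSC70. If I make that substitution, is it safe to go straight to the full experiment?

Most people would first drop the new bait into the vector that already works for its relative. That shortcut can lose essentially every hit. In human U2OS cells, HSP70 traps partners with either form of ubiquitin, whereas HSC70, at 85% identity, gives almost no significant partners with the wild-type form.

For HSC70 in those cells, you can rely on K48R, and should expect hundreds of partners or more. Your bait and host are both different, so the mutation may help a great deal or make no difference. Human HSP70, for instance, gains nothing detectable in partner count. I would choose it first for Arabidopsis, but I would want to see it capture something before paying for the full run.

1. Make the HSC70-1 fusion twice, once with arginine at ubiquitin position 48 and once with the original lysine. Keep the tag, linker and promoter identical.

2. Derive a nonconjugating control from each by deleting ubiquitin's final two glycines (ΔGG). Sequence all four plasmids, checking that the mutant's control also has K48R.

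3. Express them side by side in the suspension line you will use for the real experiment.

4. Blot for the tag. Compare bait levels, and look for a ladder of larger conjugates in each active trap relative to its ΔGG lane.

5. Purify a small batch of each and probe for known HSC70-1 partners. A ladder tells you that conjugation occurs, while this step tells you whether you recover the right proteins.

6. Judge each trap against its own control. Keep the wild-type version only if it enriches those partners about as strongly as K48R does. If neither enriches them, work on expression and purification before scaling up.

Make the substitution now, run the four-construct pilot, and take K48R into the full experiment if it clearly beats its control.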